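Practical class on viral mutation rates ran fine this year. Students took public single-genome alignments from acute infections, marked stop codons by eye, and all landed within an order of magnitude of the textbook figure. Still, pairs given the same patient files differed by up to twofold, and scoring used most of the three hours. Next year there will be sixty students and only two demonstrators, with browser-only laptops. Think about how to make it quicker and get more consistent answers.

I'll automate the scoring and fix the counting rules, keeping ten minutes of marking by eye so that students see what they're counting. The twofold spread probably comes from missed stops, different denominators and different handling of repeated stops, since with so few stops one decision can double the answer. This year's worksheets should show which mattered most.

1. I'll supply trimmed, in-frame alignments and a locked Google Sheets template that flags stops and counts the possible single-base changes to a stop in the consensus. A Colab notebook would suit larger files, but means more troubleshooting.

2. One page of rules will exclude the natural terminator, frameshifted or hypermutated sequences and ambiguous codons. Identical stops will count once per patient across all time points, because defective genomes can persist and repeats usually descend from one mutation. I'll screen the files beforehand and set aside any APOBEC3 editing sites, where the same stop can arise independently.

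3. Everyone will use the same formula: three times the number of independent stops, divided by the product of possible nonsense changes and sequences scored, including identical sequences.

4. All thirty pairs will check one practice file against my key. Each patient then goes to two pairs, who reconcile their counts before calling a demonstrator.

I'll allow 30 minutes for the introduction and practice, 45 for analysis and 45 for pooling results and discussing Poisson uncertainty, leaving an hour spare. The demonstrators can test it on a student laptop beforehand, and I'll print the counts in case the network fails.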